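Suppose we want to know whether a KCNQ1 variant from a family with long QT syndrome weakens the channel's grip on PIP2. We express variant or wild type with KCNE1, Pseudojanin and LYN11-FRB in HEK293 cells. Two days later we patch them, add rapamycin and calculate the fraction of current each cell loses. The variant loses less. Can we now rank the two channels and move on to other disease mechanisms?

Not yet, because that fraction assumes the enzyme waited for you. Pseudojanin is always active, and probably reaches the membrane from the cytosol. With its anchor present, it can silence nearly all KCNQ1/KCNE1 current before any drug arrives. The more sensitive channel may have little left to lose, so your ranking could be backwards.

For each channel, record active and phosphatase-dead Pseudojanin groups, both with anchor and without rapamycin. Take 10–25 cells per group, two minutes after break-in. Choose them by fluorescence and keep the nearly silent ones, since those may be the most affected.

Divide current by capacitance. At each voltage, basal inhibition is one minus the ratio of mean active density to mean dead density.

If the baselines match, compare rapamycin responses against time-matched dead controls. If they are reduced, that loss belongs in your ranking, and rapamycin tells you only about the surviving current. Greater loss suggests lower apparent affinity, without measuring binding. Some labs recruit this enzyme successfully with KCNQ channels, so find out what happens in your own cells.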